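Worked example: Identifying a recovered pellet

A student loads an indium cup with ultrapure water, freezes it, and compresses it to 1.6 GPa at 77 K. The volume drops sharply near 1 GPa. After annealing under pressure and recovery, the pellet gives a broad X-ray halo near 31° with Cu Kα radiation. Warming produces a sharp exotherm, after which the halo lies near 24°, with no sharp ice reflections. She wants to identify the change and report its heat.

The usual approach is to match the initial and final halos and the exotherm to those of water's amorphous ices. Its weakness is that end states do not reveal the path between them. With enough dissolved salt or glycerol, a densified glass can soften near water's transition temperature and simply relax, giving much the same signals. For such solutions, one must check whether the pressure-annealed dense glass retains a separate, lower glass transition, and follow the change by diffraction. Laboratories disagree about the concentration at which that feature is lost, so anyone studying solutions should check their own series.

This pellet, however, was made from ultrapure water. There is no solute to form a solute-dominated glass, and the sample is the very substance on which the comparison rests. The ordinary analysis applies, and no concentration series is needed.

First, confirm the diffractometer's angle calibration and locate both halo maxima using the same background treatment. A halo near 31° is consistent with a high-density amorphous ice, and one near 24° is characteristic of the low-density form.

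Second, inspect the final pattern for crystalline ice, since crystallization also releases heat. The absence of sharp ice reflections shows that the product is still amorphous.

Third, draw a baseline across the exotherm and integrate the heat flow over time. Divide by the moles of water in the measured portion, excluding any adhering indium from its mass. Keep any later crystallization peak out of the integral.

Fourth, find the onset by extending the peak's leading edge to the baseline. Quote it together with the heating rate and the pressure-annealing history, because both affect its value.

The student can then report a polyamorphic transition from high-density to low-density amorphous ice, giving the two halo positions, the onset temperature and the heat released per mole.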